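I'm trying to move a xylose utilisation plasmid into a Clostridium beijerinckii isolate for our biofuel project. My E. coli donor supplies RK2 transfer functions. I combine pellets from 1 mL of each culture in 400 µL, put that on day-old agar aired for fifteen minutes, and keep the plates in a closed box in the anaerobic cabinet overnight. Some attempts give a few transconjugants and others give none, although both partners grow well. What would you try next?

I would first remove water from the mating and use far more cells. Transfer requires close contact, which dry agar probably promotes by drawing away the liquid. Fifteen minutes of airing is unlikely to achieve that, and your large volume and closed box both keep the cells wet.

1. **Prepare plates well ahead.** Use rich 1.5% agar without antibiotics. Either age it for two weeks or hold it inverted and unsealed at 37 °C for one to two days. Let it become anaerobic before mating.
2. **Scale up.** Collect about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. These are starting amounts rather than proven optima. When transfer is as rare as a few events per million recipients, a 1 mL pellet can easily yield nothing. Your donor needs no helper.
3. **Concentrate the partners.** Give the donor a last wash in anaerobic medium and take it up in about 100 µL. Loosen the recipient pellet in its leftover liquid and combine, staying as close to 100 µL as you can.
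4. **Spread and allow complete drying.** Incubate anaerobically for 12–20 hours at 37 °C, outside the box.
5. **Recover and select.** Scrape into 2–3 mL of medium and embed in selective medium containing 1.5% low-melting agarose at about 37 °C, keeping your donor counterselection. New transconjugants may grow poorly on surfaces. Allow up to a week.
6. **Verify the clones.** Return the plasmid to E. coli and check its digest.

Support for drying comes from a single C. ljungdahlii strain, so test it in your isolate. Split one mixture across fresh and dried agar at 100 and 400 µL, with equal cell numbers and three replicates, and standardise on the best yield per recipient. If counts remain poor, try another replicon and examine donor methylation, which matters in some clostridia.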